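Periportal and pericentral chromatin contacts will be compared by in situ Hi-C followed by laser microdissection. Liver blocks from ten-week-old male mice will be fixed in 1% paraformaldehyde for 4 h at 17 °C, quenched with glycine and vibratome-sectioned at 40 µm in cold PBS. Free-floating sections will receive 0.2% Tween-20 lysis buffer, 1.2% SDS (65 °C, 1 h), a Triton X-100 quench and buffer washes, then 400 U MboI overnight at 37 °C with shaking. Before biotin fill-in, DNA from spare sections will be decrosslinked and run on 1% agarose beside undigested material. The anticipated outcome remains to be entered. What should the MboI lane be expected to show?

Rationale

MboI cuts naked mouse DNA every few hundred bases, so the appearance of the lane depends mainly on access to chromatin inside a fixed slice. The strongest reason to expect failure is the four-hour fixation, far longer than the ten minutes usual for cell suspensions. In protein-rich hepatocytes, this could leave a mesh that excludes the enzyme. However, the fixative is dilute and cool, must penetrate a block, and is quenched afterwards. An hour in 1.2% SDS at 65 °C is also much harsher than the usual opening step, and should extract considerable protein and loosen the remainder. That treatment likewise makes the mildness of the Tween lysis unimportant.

Thickness is a separate matter: does anything stated ensure that MboI reaches nuclei buried in a 40 µm slice? Ample enzyme and shaking keep both faces supplied, but say little about passage through crosslinked tissue.

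No calculation from this protocol gives the usable depth. Evidence from direct testing, though sparse, indicates that MboI digestion of fixed liver tends to be poor above about 10 µm, even in floating sections. Restricted diffusion is a plausible but unconfirmed reason.

The anticipated result is therefore likely underdigestion, with much DNA staying high in the gel like the undigested sample. Sectioning should move to 8–10 µm, relying on the fixation for strength, and biotin fill-in should wait until spare thin sections give a clearly shorter smear.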